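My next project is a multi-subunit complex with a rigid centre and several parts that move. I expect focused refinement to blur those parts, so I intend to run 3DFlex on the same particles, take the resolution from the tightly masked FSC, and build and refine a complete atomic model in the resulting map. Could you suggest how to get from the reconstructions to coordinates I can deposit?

Before you build anything, look at the unmasked half-map FSC. In certain 3DFlex reconstructions it shows spurious correlation at high resolution although the tightly masked curve appears normal, so your plan risks refining atoms against unreliable detail.

Plot both curves out to Nyquist for 3DFlex and for the focused refinement. Look for a plateau or upturn that belongs to the unmasked 3DFlex curve alone, and mark its beginning. Then inspect the moving parts in both maps, because even an affected map can show them much better. Repeat this for every reconstruction, as I couldn't say in advance whether yours will be affected.

Clean unmasked curves mean that you can just choose the better density. If only 3DFlex has the feature, I would divide the work, which gets the job done even if the model might turn out no better than under your plan. Low-pass filter the 3DFlex map slightly coarser than the moving parts' local resolution, leaving ample distance from the suspect range. Fit only those parts there, starting with known or predicted structures. Build the remainder in the focused map, and refine the complete model against that map for deposition.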